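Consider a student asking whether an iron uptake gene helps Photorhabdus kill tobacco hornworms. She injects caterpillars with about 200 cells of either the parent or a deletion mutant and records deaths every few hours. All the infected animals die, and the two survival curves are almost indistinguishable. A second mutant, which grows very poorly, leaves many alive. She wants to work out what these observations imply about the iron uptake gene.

The telling detail is that no caterpillar survived the parent. To see why that matters, take a simplified model in which each injected cell independently escapes the defenses and founds a lethal infection with probability p.

If cell numbers are Poisson with mean m, successful founders are Poisson with mean mp. An animal survives when there are none, so S = exp(−mp).

Suppose a deletion halves p. At mp = 9, calculated survival is about 0.01% for the parent and 1% for the mutant, so both groups will often die completely. At mp = 3, it is 5% and 22%. A threefold dilution has exposed the defect. A mutant with p reduced a hundredfold would be obvious at either dose, which is why her poorly growing strain cannot validate the negative result. The model is only illustrative, but it motivates the procedure.

1. Since p is unknown, dilute the parent in threefold steps until survivors appear.
2. Compare strains where the parent kills 90–95%, and at triple that dose, aiming for over 50 animals per group. Larger defects should show at both doses, and smaller ones may show only at the lower.
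3. Calculate the cost of dilution. Relative dose variation is 1/√m, and the uninfected fraction is exp(−m). Ten cells give a tolerable 32% variation with almost no empty injections. Three cells leave 5% uninfected, confounding survival.
4. Since fewer cells take longer to kill, observe for days beyond the original window.
5. Test each mutant against the concurrent parent by log-rank at each dose, reporting death times and final survival.
6. Since S depends on the product mp, a shortfall in m imitates a fall in p. Verify doses by plating, repeat with independent cultures, and ideally complement the deletion.

Experimental support for these targets is narrow, so her own titration must guide her. At present she has only failed to detect a difference at 200 injected cells, and she has not tested oral infection.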